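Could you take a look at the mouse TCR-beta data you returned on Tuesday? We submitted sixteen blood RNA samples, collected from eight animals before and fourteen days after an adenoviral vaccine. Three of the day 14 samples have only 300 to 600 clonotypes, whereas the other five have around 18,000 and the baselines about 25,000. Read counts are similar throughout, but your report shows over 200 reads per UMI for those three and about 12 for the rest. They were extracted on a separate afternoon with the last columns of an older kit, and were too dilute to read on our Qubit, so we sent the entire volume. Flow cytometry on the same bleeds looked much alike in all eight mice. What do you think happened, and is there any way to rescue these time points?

Those three almost certainly suffered poor RNA recovery, probably from the old columns or buffers. Over 200 reads per UMI means very few molecules were sequenced repeatedly, and the normal flow results argue against real repertoire collapse. Deeper sequencing won't help.

With no RNA left, rescue requires leftover blood, cells or lysate. Re-extract with a fresh low-input kit, elute in about 15 µL, and check Trbc by RT-qPCR against a good sample. Re-eluting any saved columns is a cheap long shot. A new bleed or spleen could reveal persisting clones, but as a later time point.

Otherwise, analyze the five good pairs. Dominant clones in the other three offer qualitative support, but absences and diversity estimates are unreliable, so don't downsample everything to match. Next time, freeze half of each lysate.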